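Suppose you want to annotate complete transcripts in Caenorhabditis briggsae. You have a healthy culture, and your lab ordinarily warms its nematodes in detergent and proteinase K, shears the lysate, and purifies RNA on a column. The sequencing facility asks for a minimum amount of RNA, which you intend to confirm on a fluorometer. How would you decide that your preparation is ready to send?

Passing the sample on its fluorometer reading would confuse having enough RNA with having whole RNA. Fragments register too. In the close relative C. elegans, heated digestion before shearing gives degraded RNA at about the normal yield, so the reading looks perfectly respectable.

Nobody can yet promise you the same happens in C. briggsae, so split one culture into pools and extract some your usual way. Leave the others undigested. Put each, in 30 µL of RNAlater, into a 2 mL tube precooled on dry ice with a 5 mm steel bead. Allow 15 minutes on dry ice and 2 at room temperature. Add 600 µL of RLT buffer, mill for 4 minutes at 50 Hz, and spin. Mix the supernatant with an equal volume of 70% ethanol and purify it on an RNeasy column.

Now compare RNA Quality Numbers. If your usual preparation reaches 8, keep it. If both score poorly, look first for RNase contamination or handling delays. If only the chilled, milled worms reach 8, switch to that extraction for your annotation.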